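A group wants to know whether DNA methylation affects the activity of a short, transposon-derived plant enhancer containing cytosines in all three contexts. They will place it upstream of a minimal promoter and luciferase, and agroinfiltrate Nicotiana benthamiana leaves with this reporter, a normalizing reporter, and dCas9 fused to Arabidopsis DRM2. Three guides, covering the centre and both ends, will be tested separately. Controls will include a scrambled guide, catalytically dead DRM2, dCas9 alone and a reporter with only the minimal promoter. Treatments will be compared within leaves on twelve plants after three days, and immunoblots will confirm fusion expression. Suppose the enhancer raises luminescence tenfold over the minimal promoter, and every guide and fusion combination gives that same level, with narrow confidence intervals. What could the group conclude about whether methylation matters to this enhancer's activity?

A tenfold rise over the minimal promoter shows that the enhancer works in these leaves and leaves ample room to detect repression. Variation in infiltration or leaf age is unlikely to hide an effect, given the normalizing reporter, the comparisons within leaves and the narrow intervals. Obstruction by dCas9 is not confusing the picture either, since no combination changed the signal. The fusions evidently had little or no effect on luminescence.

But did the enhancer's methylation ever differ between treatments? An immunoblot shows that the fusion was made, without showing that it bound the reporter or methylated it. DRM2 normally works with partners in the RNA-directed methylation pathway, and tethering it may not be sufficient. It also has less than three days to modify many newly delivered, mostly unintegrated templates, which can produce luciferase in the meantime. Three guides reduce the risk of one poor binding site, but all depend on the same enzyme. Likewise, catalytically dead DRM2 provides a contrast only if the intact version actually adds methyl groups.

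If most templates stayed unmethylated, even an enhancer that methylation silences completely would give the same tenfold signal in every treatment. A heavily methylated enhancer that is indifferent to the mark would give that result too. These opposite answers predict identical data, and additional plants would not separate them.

Both readings take for granted that the enhancer is unmethylated unless the fusion acts on it. Would the leaf leave it that way? It has its own RNA-directed methylation pathway, and incoming, transposon-derived DNA is a plausible target. If the host methylates the element in every patch, even a working fusion has little to add. The tenfold activity could then be partly repressed already, or could actually require methylation, since the mark does not always silence. I cannot tell whether this happens within three days, but none of the controls removes methylation, so none excludes it.

The group can conclude only that supplying targeted DRM2 did not change the output. I would next push in the opposite direction, using dCas9 fused to the TET1 catalytic domain with each guide separately and the scrambled guide. Catalytically dead TET1 would control for binding, and bisulfite sequencing of the reporter would establish its starting methylation and whether editing changed it. Dimming specific to active, targeted TET1 would mean that methylation supports the enhancer, while brightening would mean that it represses it. Another flat result would count as insensitivity only if methylation had demonstrably changed.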